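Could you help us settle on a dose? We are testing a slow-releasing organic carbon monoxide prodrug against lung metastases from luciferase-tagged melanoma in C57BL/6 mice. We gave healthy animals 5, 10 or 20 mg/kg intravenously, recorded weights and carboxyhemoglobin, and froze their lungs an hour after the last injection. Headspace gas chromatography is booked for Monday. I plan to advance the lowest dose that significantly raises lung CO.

Let tumor response choose the dose. Untreated lung already holds substantial CO, and variation between mice can hide a small, brief addition. Your rule could discard a working dose or push you needlessly high.

Use the weights and carboxyhemoglobin to check tolerability, then run a melanoma pilot for two to four weeks, starting with about six mice per group. Pair each tolerated dose with the matching amount of CO-depleted product, which controls for the rest of the molecule. Include concurrent groups given the same weekly total as one injection or three.

Image weekly. For each pair, fit log(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations clustered by mouse. With prodrug coded 1 and control 0, a negative d means slower growth. Decide now to advance the lowest tolerated dose with a worthwhile effect and a 95% confidence interval for d entirely below zero. Confirm with lung histology.

Report Monday's measurements as descriptive. They should guide dosing only if you later show that they track response in this model.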